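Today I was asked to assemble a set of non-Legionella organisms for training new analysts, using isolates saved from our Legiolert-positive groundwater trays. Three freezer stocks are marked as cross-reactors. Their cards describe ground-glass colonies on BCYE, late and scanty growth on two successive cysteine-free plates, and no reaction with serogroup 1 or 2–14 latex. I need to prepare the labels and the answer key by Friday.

I cannot hand these out as negatives yet. Some environmental L. pneumophila keep growing feebly without cysteine and are also missed by both latex reagents, so the two entries on each card could be misleading together. Given the typical colonies, I will relabel all three as presumptive L. pneumophila and handle them accordingly. The pattern alone proves nothing, so each gets mip qPCR or duplicate MALDI-MS, with at least one score above 2.00 required. Only a stock positively identified as something else belongs in the training set.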